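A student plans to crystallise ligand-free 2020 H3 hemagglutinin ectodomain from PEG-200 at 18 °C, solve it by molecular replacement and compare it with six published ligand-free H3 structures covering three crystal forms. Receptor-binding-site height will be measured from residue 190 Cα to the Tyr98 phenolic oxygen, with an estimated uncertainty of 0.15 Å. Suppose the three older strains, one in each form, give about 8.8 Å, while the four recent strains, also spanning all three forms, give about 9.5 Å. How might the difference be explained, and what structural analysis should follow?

The receptor-binding site lies on the exposed head of hemagglutinin, where lattice contacts could displace the 190-helix. To explain this result, however, packing would have to differ systematically between older and recent strains. Both groups span the same three crystal forms, and the difference appears in each, so packing is not a credible explanation. All structures are also ligand-free, and the 0.7 Å gap is over three times the roughly 0.2 Å uncertainty of a single pairwise comparison.

The best explanation is that substitutions accumulated during H3 evolution have made the site taller, probably by shifting the 190-helix away from the floor formed partly by Tyr98.

The student should superpose the receptor-binding domains on their conserved cores and establish whether residue 190, Tyr98 or both have moved. Next, substitutions distinguishing the groups should be mapped, especially in and beneath the 190-helix and in the neighbouring 150- and 220-loops, looking for altered side-chain packing and hydrogen bonds. Overlaying receptor-bound structures would then suggest how the taller site affects sialoside contacts and identify substitutions to test by mutagenesis.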